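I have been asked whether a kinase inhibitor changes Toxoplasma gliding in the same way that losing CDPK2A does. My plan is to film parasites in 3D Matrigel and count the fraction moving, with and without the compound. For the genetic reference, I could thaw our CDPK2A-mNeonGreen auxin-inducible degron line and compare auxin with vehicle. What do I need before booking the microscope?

I need a reference that can respond. In at least one Toxoplasma line, this fluorescent tag lowers baseline gliding, and auxin lowers it no further despite depleting CDPK2A. I could wrongly call the kinase dispensable and the inhibitor off-target. With a degron plus HA, baseline gliding matches the parent's, and auxin roughly halves the fraction moving. I don't need fluorescence here, so I will use an HA version, confirm depletion by immunoblot, and film it beside its untagged parent, each with auxin and vehicle, over at least three biological replicates.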